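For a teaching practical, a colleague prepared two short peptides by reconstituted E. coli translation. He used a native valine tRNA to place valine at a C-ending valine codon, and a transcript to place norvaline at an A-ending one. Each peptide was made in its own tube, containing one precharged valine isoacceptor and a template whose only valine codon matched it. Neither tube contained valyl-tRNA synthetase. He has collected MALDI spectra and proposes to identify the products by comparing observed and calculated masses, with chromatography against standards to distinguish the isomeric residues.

His plan is sound. Trouble arises when native tRNAs and transcripts carrying different amino acids compete in one reaction. The stronger native reader can then capture the transcript's codon, even on hyperaccurate ribosomes, and an all-transcript set becomes the better starting point.

In this practical, each tube holds a single valine isoacceptor, so the native tRNA never meets the transcript or its template. Replacing it or changing ribosomes would address a competition that does not exist. He should compare the masses and retention times as proposed.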